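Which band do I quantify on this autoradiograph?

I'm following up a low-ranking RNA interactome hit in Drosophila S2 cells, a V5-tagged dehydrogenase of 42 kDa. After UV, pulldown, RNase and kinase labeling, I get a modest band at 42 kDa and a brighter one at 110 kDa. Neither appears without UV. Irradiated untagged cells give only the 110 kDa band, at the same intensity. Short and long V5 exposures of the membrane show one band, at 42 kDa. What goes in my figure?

Quantify the 42 kDa band and mark the upper one as background. An unexpected band deserves its own score when it depends on the tagged protein and overlaps a tag-reactive species, since a rare form can account for a weak hit's binding. Yours is just as bright in cells that contain no V5 fusion, so the ordinary contaminant explanation is right. Subtract local background at 42 kDa, divide by the unsaturated V5 signal there, and show the full lanes with both controls. Your result supports RNA binding by the dehydrogenase at its normal size.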